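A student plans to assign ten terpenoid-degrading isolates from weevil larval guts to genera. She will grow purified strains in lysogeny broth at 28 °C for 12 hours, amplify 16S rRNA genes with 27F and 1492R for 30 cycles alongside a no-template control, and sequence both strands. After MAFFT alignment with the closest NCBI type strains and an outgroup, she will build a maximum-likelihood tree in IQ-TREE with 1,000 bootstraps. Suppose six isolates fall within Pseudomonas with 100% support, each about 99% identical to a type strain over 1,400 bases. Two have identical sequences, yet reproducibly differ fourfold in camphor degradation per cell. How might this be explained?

Start with what reaches the sequencer. Each culture supplies a whole genome, but 27F and 1492R copy only about 1,500 conserved bases out of roughly six million. Catabolic genes, their regulators and any plasmids are left behind. Could the match come from contaminating DNA? That would have to swamp abundant template from a pure culture, which is unlikely given a clean no-template control and unambiguous reads. The genus assignment holds, but even different Pseudomonas species can have virtually identical 16S sequences.

Next, follow the cells through the broth. Camphor degradation can be plasmid-borne, as with the CAM plasmid of P. putida, and lysogeny broth does not select for it. However, loss alone would require roughly three quarters of one culture to lack the plasmid. That is unlikely to arise reproducibly in 12 hours, and would itself suggest a strain difference.

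Finally, follow the camphor. It can evaporate, sorb to plastic or cells, or be oxidized. In matched vessels, physical losses should be similar for both isolates and would tend to shrink the ratio, while an uninoculated vessel would show their size. Disappearance also counts camphor converted only as far as hydroxycamphor, so a faster rate need not mean complete mineralization. Normalizing per cell has already accounted for differing cell numbers.

The likeliest explanation is that these are distinct Pseudomonas strains, or close species, that share a 16S sequence but differ in their camphor machinery. They could differ in the presence or copy number of catabolic genes, enzyme activity, induction, or uptake and efflux. Nothing here conflicts with her tree. She can report both as Pseudomonas with their separate rates. To find the cause, she could sequence both genomes, including plasmids, and compare expression of candidate genes such as camC after camphor exposure.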